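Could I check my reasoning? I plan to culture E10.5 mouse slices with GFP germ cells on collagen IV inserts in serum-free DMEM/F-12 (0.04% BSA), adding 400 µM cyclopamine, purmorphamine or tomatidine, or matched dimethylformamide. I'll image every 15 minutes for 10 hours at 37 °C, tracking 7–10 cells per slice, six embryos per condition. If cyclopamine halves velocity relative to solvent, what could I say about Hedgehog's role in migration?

The concentration is what I'd look at first. Cyclopamine usually blocks Smoothened at roughly 1 to 10 µM, and off-target effects on growth and survival appear in the tens of micromolar. At 400 µM you are far beyond that, with only about 6 µM albumin to bind it. It is also poorly soluble in water and will probably precipitate, leaving your slices in saturated medium with an unknown dissolved dose. Ten hours of that could easily halve velocity by disturbing membranes or injuring the germ cells and surrounding tissue. Cells can remain GFP-positive while sick.

Your comparison compounds can't resolve this. Tomatidine has its own solubility and toxicity, so an unaffected tomatidine group wouldn't establish cyclopamine's specificity, and purmorphamine would be at hundreds of times its usual active concentration. The solvent also matters, since a 20 mM stock would give 2% dimethylformamide. Matching it accounts for the solvent's own effect, but you might be comparing two stressed tissues.

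You could therefore say only that nominally 400 µM cyclopamine slows germ cells in these slices. Nonspecific injury is the likeliest explanation, and the result wouldn't establish a role for Hedgehog. Check whether 400 was the intended figure, then titrate cyclopamine over roughly 1 to 10 µM, with matched tomatidine, purmorphamine near 1 to 2 µM and solvent around 0.1%. Measure Gli1 or Ptch1 suppression and cell death alongside velocity. Slowing that follows pathway inhibition in healthy slices, and is reproduced by an unrelated inhibitor such as vismodegib or by Smoothened deletion, would support your interpretation.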